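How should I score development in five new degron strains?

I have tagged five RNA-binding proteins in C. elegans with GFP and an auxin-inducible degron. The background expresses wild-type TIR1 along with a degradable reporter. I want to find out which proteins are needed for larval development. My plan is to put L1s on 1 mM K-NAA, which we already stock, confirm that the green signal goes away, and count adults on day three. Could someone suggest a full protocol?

Test every strain on IAA as well as K-NAA, on separate plates at 4 mM each. A target can cause arrest with one and none with the other, or arrest at different stages. Neither is consistently stronger, and GFP clearance does not predict the outcome, so your plan could miss a required protein.

1. Prepare four media: 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain medium. Diluting a 400 mM IAA stock in ethanol 1:100 gives 1% ethanol, so use that in its control. Although 1 mM often works, some phenotypes appear or strengthen at 4 mM IAA. Whether K-NAA has the same dose dependence is less clear.
2. Put each strain and the TIR1-only parent on all four. The parent checks for toxicity. A known arresting strain can validate the plates, but it cannot select the auxin for your targets. If plates are scarce, start with one auxin and retest every negative or weak result on the other.
3. Score at least 100 synchronized animals per condition each day, recording stage and percent arrest. Continue through day four to distinguish slow growth from arrest, and examine adult gonads.
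4. Image several tissues after at least two hours of exposure. TIR1 constructs with a degradable reporter, like yours, can take that long to clear a target.
5. Call a protein required if either auxin gives reproducible arrest with healthy controls. Growth on the other does not overturn this.
6. Write "no requirement detected" only if development is normal and depletion is verified on both. If GFP persists or cannot be measured, the negative is inconclusive. Confirm important negatives with a null allele, because invisible traces of protein may suffice.

The evidence that the auxins differ comes from few targets, and the cause and frequency are unknown. Running them side by side will show whether it affects yours.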